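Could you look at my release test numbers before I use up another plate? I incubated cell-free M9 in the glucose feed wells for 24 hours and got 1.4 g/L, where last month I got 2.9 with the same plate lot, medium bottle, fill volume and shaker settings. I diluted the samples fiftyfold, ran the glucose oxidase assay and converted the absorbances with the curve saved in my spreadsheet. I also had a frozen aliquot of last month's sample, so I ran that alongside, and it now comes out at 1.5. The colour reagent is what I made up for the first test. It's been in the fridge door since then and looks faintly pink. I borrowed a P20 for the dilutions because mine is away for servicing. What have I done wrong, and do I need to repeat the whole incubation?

You don't need to repeat the incubation, because the fault is almost certainly in the measurement. Your frozen sample fell from 2.9 to 1.5 g/L, and scaling the new result by the same factor gives about 2.7, close to last month's.

The likeliest culprit is the colour reagent. Pinkness means the dye has begun to oxidise, and the enzymes may have weakened over a month, which a saved curve can't allow for. The borrowed P20 comes second, as it would have to deliver half the intended volume. Check it by weighing ten 20 µL portions of water, which should total 200 mg, and repeat at your dilution setting if that differs. Swap it if it's off.

Then make fresh reagent and reassay both samples with a blank and fresh glucose standards, diluting 100 µL into 4.9 mL to avoid the P20. If the samples agree, the plate is behaving as before. Should both still read near 1.5, suspect last month's curve or dilution and trust the fresh calibration.

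From now on, run standards with every assay, and keep including a frozen aliquot, since that's what saved you a plate.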